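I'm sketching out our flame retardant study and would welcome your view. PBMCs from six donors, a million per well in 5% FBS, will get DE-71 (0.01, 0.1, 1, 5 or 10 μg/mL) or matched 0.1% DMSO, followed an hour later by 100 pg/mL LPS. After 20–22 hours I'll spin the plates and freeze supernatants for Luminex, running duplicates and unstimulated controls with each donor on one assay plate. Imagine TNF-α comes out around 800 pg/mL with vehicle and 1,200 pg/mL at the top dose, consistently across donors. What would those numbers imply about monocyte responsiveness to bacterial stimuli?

If this result proved misleading despite clean controls, I would look first at the overnight culture, since neither matched vehicle nor Luminex duplicates report on cell health. Your top dose is roughly 18 μM, so some injury is conceivable. But resting monocytes store very little TNF-α and have to make it after stimulation, so rupture could hardly supply an extra 400 pg/mL. Losing producers would more likely shrink the increase. A viability measurement would be useful, but leakage is a poor explanation for these numbers.

Going back another step, endotoxin in the DE-71 stock would escape the vehicle control, and 100 pg/mL LPS usually leaves room for a larger response. However, a 50% rise would probably take contamination of roughly tens of pg/mL or more in the well. That is unlikely from a synthetic compound in DMSO diluted a thousandfold, and it should also induce cytokines without added LPS. As long as your unstimulated wells include top-dose DE-71, you would see it.

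The remaining question is whether a PBMC supernatant speaks for monocytes. At this LPS dose and time they are the main source of TNF-α, and each donor's wells start with the same cell mixture. Lymphocytes could influence their response, but are unlikely to make that much additional TNF-α themselves.

I would take the result at face value: pretreatment with 10 μg/mL DE-71 raises the TNF-α response to low-dose LPS by about 50%, most likely through greater monocyte output. With quiet DE-71-only wells, that means heightened responsiveness to this bacterial stimulus in vitro. The conclusion covers LPS at this exposure, and your lower doses will show how far down it extends. Responses to other bacterial ligands or live bacteria would be separate questions.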